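A yeast repair reporter is meant to count cells that mend a DNA break in a particular way. The repair rebuilds a nutritional gene, so successful cells should grow on selective plates. Yet some mutants carry the correct repair and don't grow, for reasons still unknown. Sequencing their DNA reveals what the plates miss.

The general difficulty is that the score lies a step beyond the event, and that step can fail by itself.

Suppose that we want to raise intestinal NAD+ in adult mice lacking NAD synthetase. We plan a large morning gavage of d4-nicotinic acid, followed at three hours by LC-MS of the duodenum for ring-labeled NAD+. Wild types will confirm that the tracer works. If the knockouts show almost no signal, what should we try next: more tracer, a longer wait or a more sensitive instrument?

All three options still score the event through something additional, the delivery of marked atoms. If a route doesn't deliver them, looking harder won't reveal it. Making NAD+ corresponds to mending the break, and carrying deuterium to growing on the plate. We could end up abandoning a precursor that works.

Unlike the yeast geneticist, we have a probable explanation. BST1 can remove the labeled base from nicotinic acid riboside and install endogenous nicotinamide. The product, nicotinamide riboside, becomes unlabeled NAD+ without the synthetase.

So keep the dose and the time, and add vehicle-treated mice. Measure absolute NAD+ from M+0 through M+4, and ask whether the total rises over vehicle. Expect a mainly M+3 gain in wild types, since redox cycling removes one deuterium, and an M+0 gain in knockouts. To support exchange as the route, check those extracts for increases in labeled nicotinic acid riboside and unlabeled nicotinamide riboside.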